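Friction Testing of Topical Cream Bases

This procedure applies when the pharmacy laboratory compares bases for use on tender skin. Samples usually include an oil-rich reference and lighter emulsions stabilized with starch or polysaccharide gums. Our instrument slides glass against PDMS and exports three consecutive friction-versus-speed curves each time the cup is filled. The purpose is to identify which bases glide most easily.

1. Test at least three fresh fills per base, keeping load, temperature, speeds and rests identical. Emulsions respond to their shear and thermal history.

2. Retain the first curve from every fill. It is the closest measurement to unworked cream. Thickened bases may shed more friction during testing than the reference, so removing it as bedding-in can conceal most of their initial drag.

3. Average across fills at each speed, keeping curves 1, 2 and 3 apart, and report standard deviations. Curves from one fill describe successive conditions of the cream, and merging them blurs differences.

4. Compare bases only at the same curve number, and report (μ₁ − μ₃)/μ₁ at the low-speed peak for each fill. This distinguishes a base that glides immediately from one that needs rubbing.

5. Clean and reuse the pins within a batch, and check whether refilling restores the high starting friction. This procedure comes from food emulsions, so the cause needs checking for skin products. Recovery argues against permanent wear. Omit curve 1 only when its excess reflects surface conditioning alone.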